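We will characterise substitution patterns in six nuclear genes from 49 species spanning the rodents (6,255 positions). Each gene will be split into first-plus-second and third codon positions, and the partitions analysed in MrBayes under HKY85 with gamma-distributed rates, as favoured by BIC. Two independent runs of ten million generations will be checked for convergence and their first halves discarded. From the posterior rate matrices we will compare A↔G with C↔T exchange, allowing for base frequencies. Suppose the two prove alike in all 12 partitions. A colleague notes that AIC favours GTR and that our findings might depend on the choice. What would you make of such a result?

Each processing step can be checked for what it does to the two transition rates. Splitting by codon position separates largely synonymous from largely nonsynonymous change, although pooling first and second positions blurs their differences. Gamma-distributed rates scale all substitutions at a site together. Convergence checks and discarding early samples only ensure that the chosen model's posterior is properly sampled. None of these forces the rates to agree.

HKY85 does. It sets each transition rate to a single parameter, kappa, multiplied by the frequency of the destination base. Once base frequencies are allowed for, A↔G and C↔T exchange are identical in every posterior sample, whatever the sequences contain. Even a severalfold real difference, to which CpG deamination or coding constraints could contribute, would be invisible.

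The disagreement between AIC and BIC might matter little for the tree, which is often robust to this choice, but it is decisive for this comparison. BIC's preference means only that GTR's four extra exchange parameters together did not overcome its heavier penalty. It does not establish equality of these two rates in each partition.

Agreement in all 12 partitions would therefore merely restate the model's assumption and say nothing about rodent substitution patterns. The partitions should be rerun under GTR with gamma rates (nst=6), with rate matrices and base frequencies unlinked, and the posterior ratio of A↔G to C↔T exchangeability reported with its credible interval for each. Comparing HKY85 with TN93, which frees just these two rates, would test the equality directly.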